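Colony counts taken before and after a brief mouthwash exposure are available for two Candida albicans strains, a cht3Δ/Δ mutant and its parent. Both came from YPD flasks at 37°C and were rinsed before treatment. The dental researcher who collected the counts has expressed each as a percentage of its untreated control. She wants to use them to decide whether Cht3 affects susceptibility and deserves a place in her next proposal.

Taken at face value, the percentages could make an equally susceptible mutant seem tolerant. Let each cell survive with probability s. A particle of m cells fails to form a colony only if all of them die, so, assuming independent deaths, apparent survival is 1 − (1 − s)^m. When s is small, this approaches ms. Normalizing to untreated controls therefore leaves a bias of up to m-fold, and cells lacking Cht3 grow as clusters in YPD broth.

The bias between strains disappears when their particles are alike. Since sonication may not sever septal connections, arrange this during growth:

1. Culture both strains for 24 hours at 30°C on Winge agar, consisting of 0.3% yeast extract, 0.2% glucose and 2% agar (w/v).
2. Transfer by streaking to new Winge plates for 14 hours at 30°C.
3. Wash the harvested cells into PBS and treat them without further culture.

Normal separation here has only qualitative support. Before exposure, score a few hundred particles per strain and confirm similar m values. Any resulting susceptibility claim applies to these growth conditions.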